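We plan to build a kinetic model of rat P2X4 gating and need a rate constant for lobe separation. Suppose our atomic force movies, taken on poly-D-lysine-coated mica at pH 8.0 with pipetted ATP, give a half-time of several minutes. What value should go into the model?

For a single exponential approach to a plateau, k = ln 2 / half-time. That half-time reflects the protein, surface, buffer and ATP delivery together. Under your conditions, P2X4 can take minutes over a change that otherwise takes seconds, so k could be tens of times too small or worse. Which condition is responsible is unsettled, so no correction factor follows.

Record again on KCl-treated, uncoated mica at pH 7.4, uncaging 200 µM caged ATP while scanning, with a UV-only control. Accept that many particles will move, and fit that time course instead.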